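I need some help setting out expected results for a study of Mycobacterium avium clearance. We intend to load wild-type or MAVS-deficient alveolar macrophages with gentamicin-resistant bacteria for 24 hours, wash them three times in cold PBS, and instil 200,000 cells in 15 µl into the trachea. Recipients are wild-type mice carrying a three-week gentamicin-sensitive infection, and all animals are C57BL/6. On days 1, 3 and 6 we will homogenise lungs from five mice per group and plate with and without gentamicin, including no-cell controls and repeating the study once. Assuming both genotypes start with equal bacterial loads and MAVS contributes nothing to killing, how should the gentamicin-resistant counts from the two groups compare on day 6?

The gentamicin plates count only the bacteria that arrived in the donor macrophages, because the recipients' own strain will not grow on them. Your no-cell controls will show any background from spontaneous resistance. Both groups start with the same load and enter wild-type lungs with the same established immune response, so if MAVS contributes nothing to killing, the marked bacteria face the same pressures.

One might wonder whether the two genotypes survive transfer equally well. However, you are counting bacteria in whole lung, and a donor cell's death does not remove its bacteria from that count. They would mostly be taken up by the recipient's phagocytes and still form colonies. For donor survival to separate the groups, one genotype would have to be lost considerably faster, and its bacteria would then have to meet a substantially different fate within six days. The cells share the C57BL/6 background and receive identical handling, and there is no particular reason to expect a large survival defect from MAVS loss. M. avium also grows and is cleared slowly, so a modest difference in donor survival should barely move the totals.

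Delivery into the trachea will vary between mice, and scatter of roughly twofold within a group would be unsurprising. Compare log-transformed counts, using the day 1 groups to confirm similar delivery and treating the repeat study as a block. Plates without gentamicin will probably be dominated by the resident infection and should look alike too.

On day 6, the gentamicin-resistant counts should be about the same in both groups, with a knockout to wild-type ratio near 1 and overlapping values. They may rise or fall from day 1, but they should do so together.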